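Patches beneath a polymer and detergent film can show up in neutron reflection with two hydrogen isotope mixtures, yet be undetectable with a third, possibly because deuterium alters assembly. Demanding one structure for all three risks distorting the fitted surface layer.

Similarly, a molecular energy model may have its single-atom energies set from the training average. Free atoms then count as being as stable as the molecule, and the fitted interactions must compensate. Test errors improve slightly, yet unsampled barriers can become dips, probably for want of a deep binding well.

In both, an imposed choice may bend whatever remains adjustable.

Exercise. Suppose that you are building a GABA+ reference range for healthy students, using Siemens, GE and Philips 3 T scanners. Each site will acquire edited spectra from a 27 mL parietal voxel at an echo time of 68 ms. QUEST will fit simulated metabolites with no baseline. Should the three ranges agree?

Solution. The imposed choice is the list of signals, and GABA's width and amplitude remain adjustable. Unlisted macromolecules supply about half the 3.0 ppm peak, and another feature, strongest on Siemens systems, lies at 3.2 ppm. GABA probably spreads over both, so expect tidy residuals and a misleadingly high Siemens range.

A constrained fit that leaves visible peaks can track individuals better. Plot mean components for each vendor, and distrust GABA that covers 3.2 ppm. Add a two-proton, 14 Hz Gaussian at 3.0 ppm, keep the baseline stiff, and report GABA plus Gaussian. Inspect again, and compare methods by how their water-referenced values, uncorrected for tissue, correlate with grey matter fraction.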